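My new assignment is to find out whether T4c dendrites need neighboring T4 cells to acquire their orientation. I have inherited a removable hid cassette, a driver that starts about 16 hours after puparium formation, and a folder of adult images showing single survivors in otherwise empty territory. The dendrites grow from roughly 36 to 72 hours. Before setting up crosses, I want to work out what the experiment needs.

I should add a driver starting near puparium formation and choose between the two by how much they remove during growth. Those empty adult brains cannot tell me when the neighbors disappeared. Death and clearance can take days, so my inherited driver might leave half the membrane signal at 72 hours, possibly enough to orient a dendrite. That estimate is thinly supported, and I will check it.

I will image membrane GFP with and without hid at 36, 54 and 72 hours and in adults. Holding region and depth constant, I will divide mean GFP by mean neuropil counterstain to obtain each brain's R. Against stage-matched controls, loss is 1 − mean R(ablated) / mean R(control).

The better driver leaves less within that window without disturbing layers or input targeting. My heat shock must come between the cells' birth and driver onset, so earlier expression may cost me survivors.

Then I will compare orientation across drivers. A defect appearing only with earlier removal would suggest masking. Normal orientation would support independence only while neighbors were largely gone.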